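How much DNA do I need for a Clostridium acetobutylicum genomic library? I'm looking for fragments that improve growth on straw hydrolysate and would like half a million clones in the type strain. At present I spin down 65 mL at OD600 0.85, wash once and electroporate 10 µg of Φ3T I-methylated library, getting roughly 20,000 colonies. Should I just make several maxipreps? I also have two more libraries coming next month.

Collect the cells much sooner, at OD600 0.2–0.25. Your 2,000 per microgram is typical of late cultures and would cost you 250 µg per library. Early-harvest preparations can reach the millions per microgram.

Grow 320 mL anaerobically to make up the cell numbers, and pellet it cold in six tubes. Wash twice with ice-cold anaerobic sucrose-phosphate buffer, using 40 mL and then 15 mL per pellet. Your final suspension should be the culture volume divided by 200, here 1.6 mL. Add DMSO to 10%.

For each chilled 4 mm cuvette, use 590 µL and at least 10 µg of methylated library at 2.0 kV, 25 µF and infinite resistance. Allow at least four hours in 10 mL of 2×YTG at 37°C, and dilute before plating to avoid lawns. Some colonies will be siblings from that outgrowth.

For next month, aliquots reportedly keep eight weeks at −80°C. Thaw them on ice for 20 minutes. Reports of the improvement differ among labs, so measure both fresh and thawed cells with a replicating plasmid.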